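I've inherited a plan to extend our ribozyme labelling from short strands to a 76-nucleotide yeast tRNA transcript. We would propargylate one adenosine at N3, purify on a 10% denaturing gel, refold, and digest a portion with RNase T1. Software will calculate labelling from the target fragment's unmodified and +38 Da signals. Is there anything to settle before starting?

The calculation allows only two forms, though an activated molecule goes through several treatments first. Conditions chosen for one purpose can also remove pieces elsewhere, leaving less of the intended product. I remember that hot thiolate, meant to demethylate certain sulfur-bearing biaryls, can eject a sulfur too, giving a ring easily mistaken for the desired compound.

Here the alkylated adenine is at risk during purification, and any converted fragment would go uncounted. I'd underestimate labelling and perhaps blame the tRNA's fold.

In short RNAs, N3-propargyladenosine goes from +38 to +28 Da on gel purification, apparently by deformylation of a ring-opened +56 intermediate. Methyl and allyl adducts get only partway. The product keeps its reactive alkyne but can escape notice at 260 nm. For a tRNA this remains a suspicion, so I'll digest unmodified, crude and purified samples and search each at +38.02, +56.03 and +28.03. Conversion should show as a 10 Da fall after purification. I'll count all three forms as labelled, and cross-check by clicking on biotin azide.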